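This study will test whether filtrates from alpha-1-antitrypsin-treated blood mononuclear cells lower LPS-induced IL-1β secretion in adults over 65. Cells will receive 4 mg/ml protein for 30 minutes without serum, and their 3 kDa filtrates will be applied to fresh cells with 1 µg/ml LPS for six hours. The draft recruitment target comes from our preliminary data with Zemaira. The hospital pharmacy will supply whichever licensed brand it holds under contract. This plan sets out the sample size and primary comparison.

Suppression in this system tracks the free Cys232 thiol of the protein, and equal doses of different brands do not supply equal thiol. Zemaira, purified with a reducing step, can be expected to lower IL-1β by roughly a quarter to somewhat over half. For thiol-poor material such as Prolastin, our planning value is zero, so modestly enlarging the cohort would not help.

**Lot qualification.** We will reserve one lot and assay it fluorimetrically after buffer exchange, alongside a known active lot. We will report (sample thiol − blank)/protein molarity, taking 4 mg/ml as 77 µM. No validated threshold exists.

**Sample size.** A pilot with the reserved lot will replace the draft target. If that lot is inactive, we will obtain and pilot thiol-rich material, retaining the first as a comparator.

**Primary comparison.** Log secreted IL-1β will be compared within donors against untreated-cell filtrate. Oxidized-protein and cell-free filtrates should be inactive, and activity in the latter will suggest carryover.

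**Interpretation.** Existing evidence is too sparse to exclude small effects of thiol-poor products. Results will not rank clinical benefit.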